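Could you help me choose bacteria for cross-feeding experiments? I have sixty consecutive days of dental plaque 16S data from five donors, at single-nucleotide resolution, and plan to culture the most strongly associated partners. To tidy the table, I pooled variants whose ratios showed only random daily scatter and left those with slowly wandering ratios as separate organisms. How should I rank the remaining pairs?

Undo the pooling first. Your best cross-feeders may track so closely that you merged them, while a wandering pair may be gene copies carried in different proportions by coexisting strains.

Shortlist by correlation, classify both sequences, and search them against whole genomes of their taxa and relatives. Collapse tightly correlated pairs found exactly at distinct loci in one genome. Retain pairs that match different taxa well and each other's genomes badly, even with constant ratios. Flag the rest as undecided. Then rank the retained pairs by correlation, remembering that shared habitat also produces it.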